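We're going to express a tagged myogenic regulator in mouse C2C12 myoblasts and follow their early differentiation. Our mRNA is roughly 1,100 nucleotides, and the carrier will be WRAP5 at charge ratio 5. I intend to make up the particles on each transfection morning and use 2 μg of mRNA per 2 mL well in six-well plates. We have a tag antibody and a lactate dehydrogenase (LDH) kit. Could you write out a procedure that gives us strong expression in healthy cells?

Make 1 μg your starting dose. Fresh WRAP5 particles at 2 μg can damage membranes, and a strong band would not reveal that. In HeLa cells, that dose releases about 20% of the LDH or more, reaching the toxicity cutoff, whereas particles refrigerated already mixed for 30 or 90 days release very little and still express. The storage benefit is not established in myoblasts, so if you need more than 1 μg can give, test it as follows.

1. Use 3 nmol (6.3 μg) of WRAP5 per microgram of mRNA. Dilute the two to equal volumes in 5% glucose, pipette the mRNA into the peptide, and leave for 30 minutes.
2. Prepare two independent batches at a final 10 μg/mL mRNA, and hold them at 4 °C for 30 days. Set aside some of the same mRNA at −80 °C and peptide at 4 °C, unmixed.
3. Seed six-well plates 24 hours before the test. The HeLa density is 220,000 cells per well, which you can adjust for your myoblasts.
4. On the day, mix the reserved stocks at 10 and 5 μg/mL to give fresh 2 and 1 μg doses.
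5. Give each batch a plate with aged 2 μg, fresh 2 μg, fresh 1 μg, an untreated well and a well for lysis with 0.1% Triton.
6. Add 200 μL of particles to 1,600 μL of serum-free DMEM on the cells. Wait four hours before adding 200 μL of fetal bovine serum, since serum during uptake lowers expression.
7. After another 20 hours, run the lysates on one blot and assay the medium. Percent toxicity is 100 × (treated − untreated) ÷ (lysed − untreated).

Should fresh 2 μg prove nontoxic, you can skip storage. If it is toxic, take aged particles only when both batches are nontoxic and outexpress fresh 1 μg. Otherwise, run the differentiation work with fresh 1 μg, lowering it further if it also reaches the cutoff.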